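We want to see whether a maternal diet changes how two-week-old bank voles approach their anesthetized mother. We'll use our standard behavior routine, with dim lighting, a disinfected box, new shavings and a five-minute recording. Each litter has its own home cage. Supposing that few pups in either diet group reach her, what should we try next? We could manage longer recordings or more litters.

Your routine removes nearly all of the animals' ordinary context. When a response needs something from that context, the controls show nothing, and a treatment has nothing to reduce. Cell biologists meet this with stress granules, clumps that form in stressed cells. Blocking RNA splicing suppresses them, but the suppression is invisible until a stressor is applied.

For you, the missing ingredient may be home odor. Without it, a real dietary effect could lie buried among timed-out trials, however many litters you add.

Look for freezing on the videos. Most 13-day-old laboratory mice may freeze on clean bedding despite their mother's presence, probably because the surroundings are alien. Voles need their own check. Before extending trials, compare your usual floor with 30 cc of the litter's soiled bedding blended into each 100 cc of shavings. If I'm right, more control pups should move off and arrive. Allow longer only if they move but arrive late.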